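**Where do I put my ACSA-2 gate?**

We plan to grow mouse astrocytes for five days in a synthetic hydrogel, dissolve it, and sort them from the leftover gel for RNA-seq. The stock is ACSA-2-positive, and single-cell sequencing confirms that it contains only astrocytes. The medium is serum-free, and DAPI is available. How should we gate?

**Best answer**

Defining a sample by one antibody can mislead when other material shares the staining and lends its RNA to the target. That happens in adult mouse brain, where ACSA-2-intermediate events carry neuronal and endothelial RNA past viability, singlet, CD45, CD11b and O1 gates, however poorly neurons survive. There, you use their distinct scatter to help isolate the high population.

For that to happen, though, other cell types must have been in the starting material. Yours contains only astrocytes, and synthetic gel supplies no RNA. Even a dim cell is one you want.

Gate cells by scatter as usual, select DAPI-negative singlets, and collect everything above the ACSA-2 fluorescence-minus-one control into lysis buffer.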